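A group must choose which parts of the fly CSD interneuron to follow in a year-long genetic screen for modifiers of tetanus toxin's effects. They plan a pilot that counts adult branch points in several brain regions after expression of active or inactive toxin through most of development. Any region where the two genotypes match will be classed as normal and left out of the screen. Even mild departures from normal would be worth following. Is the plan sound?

How does each pilot difference arise? It is the active line's departure from normal minus the inactive line's departure, so a shared shift cancels.

Could that misclassify a region? Yes, because the inactive control can slightly alter this neuron's branching, though the evidence is thin and the cause unknown. A match could mean that both changed.

What should the group do? They should rear reporter-only flies alongside, score blind and compare all three genotypes. They should drop a region only when its active-versus-reporter-only confidence interval excludes every change worth following.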